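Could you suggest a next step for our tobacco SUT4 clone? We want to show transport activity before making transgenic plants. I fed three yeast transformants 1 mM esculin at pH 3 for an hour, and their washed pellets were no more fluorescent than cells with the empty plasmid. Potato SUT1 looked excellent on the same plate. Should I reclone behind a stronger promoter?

Raise the esculin to 8 mM first, and use pH 5. A functional low-affinity carrier can be completely invisible at 1 mM, however good high-affinity SUT1 looks. This fix has had mixed success across labs, so verify it by running 1, 2, 4 and 8 mM, each beside the empty plasmid. Then challenge any reproducible signal with 20 mM sucrose, using glucose and sorbitol as separate controls. Sucrose should inhibit most, though only partly. Should no signal emerge, measure radiolabelled sucrose uptake before giving up on the clone.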